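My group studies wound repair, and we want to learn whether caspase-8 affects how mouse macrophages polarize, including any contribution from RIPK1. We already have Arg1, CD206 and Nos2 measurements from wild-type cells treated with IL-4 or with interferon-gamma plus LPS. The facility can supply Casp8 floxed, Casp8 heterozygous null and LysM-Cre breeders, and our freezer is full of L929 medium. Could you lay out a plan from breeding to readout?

The standard choice would be flox/null LysM-Cre marrow in L929 medium, but it can leave you without deleted macrophages. Early myeloid progenitors need caspase-8. If one excision removes it, they may die while cells that escaped deletion fill the dish. Two floxed alleles may postpone complete loss until it is tolerated. L929 medium also brings variable M-CSF and undefined ingredients.

1. Breed Casp8 flox/flox LysM-Cre donors and Cre-negative flox/flox littermates. Exclude the null allele entirely.
2. Grow marrow in **100 ng/mL recombinant M-CSF**, using DMEM with 10% fetal calf serum, 2 mM glutamine, 1 mM pyruvate and antibiotics. This is roughly five times the usual dose, but reduce it only after comparing both yield and deletion.
3. Leave necroptosis unblocked. Continuous necrostatin-1 or Ripk3 deletion could hide the differences you are seeking.
4. On day 6, seed six-well plates at 1.75 million cells per well.
5. Verify deletion in these differentiated cells by PCR and immunoblot. Compare yield and macrophage markers with controls.
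6. On day 7, apply your established polarizing treatments, keeping untreated wells. To test RIPK1 dependence, give parallel wells 30 µM necrostatin-1 at that moment.
7. Read your markers as usual, and measure LDH release, because deficient cultures show more death even at rest.
8. As a functional check, give spare wells 10 ng/mL LPS and sample at 3, 6 and 12 hours. Expect higher IL-6 and TNF, lower IL-10 and IL-12/23p40, and IL-1β release without added ATP.

Experience with this approach is mixed across labs, and neither the timing explanation nor the high dose has been tested directly. Pilot the whole combination on a few mice. If yield or deletion stays poor, consider a Ripk3- or Mlkl-deficient background with matched controls, accepting that it may change polarization. Z-IETD-FMK is a poor fallback because it does not reproduce the knockout's gene expression.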